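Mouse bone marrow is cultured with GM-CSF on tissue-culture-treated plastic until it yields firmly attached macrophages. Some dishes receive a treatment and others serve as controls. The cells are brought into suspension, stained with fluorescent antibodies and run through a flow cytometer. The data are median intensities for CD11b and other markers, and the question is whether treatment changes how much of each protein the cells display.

An antibody reports only the epitopes that survive harvesting. Above background, therefore:

Measured intensity ∝ original surface abundance × fraction retained.

A treated-to-control ratio is thus the biological ratio multiplied by the ratio of retained fractions. Identical handling does not guarantee that those fractions cancel, so both should be kept near one.

Warming Accutase to 37°C to release these cells partly lowers CD11b staining, probably by proteolysis, whereas brief room-temperature exposure largely preserves it. It follows that digestion must be capped and detachment finished mechanically.

Rinse with calcium- and magnesium-free PBS and apply room-temperature Accutase for ten timed minutes. Collect loosened cells into cold medium with 10% serum. However many remain, gently scrape them into cold PBS, then pool, wash and stain, including a viability dye.

The supporting evidence is limited, so estimate retention yourself. Harvest parallel dishes with EDTA on ice for 15 minutes and scraping, then calculate for each marker, within matched live gates:

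R = Accutase intensity / EDTA intensity.

If R falls below one by more than replicate variation, digest for less time or use EDTA.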